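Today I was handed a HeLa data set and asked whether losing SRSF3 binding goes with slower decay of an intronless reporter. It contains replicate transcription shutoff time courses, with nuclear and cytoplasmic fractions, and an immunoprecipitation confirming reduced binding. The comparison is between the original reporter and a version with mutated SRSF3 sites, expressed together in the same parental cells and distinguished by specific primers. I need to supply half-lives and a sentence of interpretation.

I start by asking whether the two RNAs face different decay machinery. That would worry me if binding had been removed by knocking down SRSF3, because in HeLa this also lowers RBM7, ZCCHC8 and MTR4. With that adaptor complex, NEXT, depleted, even a bound transcript could last longer for an indirect reason, and I would need those proteins on the western.

Here the change is in the RNA. Nobody depleted SRSF3, and both reporters share the same cells and the same supply of NEXT. Loss of the adaptor cannot explain a difference between them, so I can go ahead without extra blots.

I will normalize each time course, combine the fractions in cell equivalents, and fit log abundance against time. If the decline is exponential, the negative slope on a natural log scale is k, and the half-life is ln(2)/k. I will also inspect the fractions separately, because SRSF3 supports export.

If the mutant consistently lasts longer, and altered export does not account for it, I will write that the SRSF3 binding sites promote this reporter's turnover.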